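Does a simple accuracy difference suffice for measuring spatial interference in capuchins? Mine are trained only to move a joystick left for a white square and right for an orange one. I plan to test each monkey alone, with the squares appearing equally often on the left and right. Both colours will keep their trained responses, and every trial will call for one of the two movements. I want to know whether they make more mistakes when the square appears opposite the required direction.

Yes, the ordinary Simon comparison answers your question.

The difference score becomes misleading in the solo half task used as a control in partner experiments. There, a monkey must answer one colour and sit out the other. Capuchins with only two-choice experience respond to nearly everything, so equally frequent colours give 50% accuracy on both trial types. Results differ between labs, which is why people running that control should check their animals' withholding, and train it where it is missing, before calling a joint effect social.

Your monkeys have both directions available and are supposed to move on every trial. Accuracy depends on which way they push, so an animal that always responds can still be right more often on one trial type than the other. Neither trouble understanding a waiting rule nor trouble holding back could fix the score, because you never ask them to wait.

Run the sessions as planned. Report compatible minus incompatible accuracy, test compatibility in a binomial mixed model with monkey as a random effect, and read a reliable positive difference as a Simon effect.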